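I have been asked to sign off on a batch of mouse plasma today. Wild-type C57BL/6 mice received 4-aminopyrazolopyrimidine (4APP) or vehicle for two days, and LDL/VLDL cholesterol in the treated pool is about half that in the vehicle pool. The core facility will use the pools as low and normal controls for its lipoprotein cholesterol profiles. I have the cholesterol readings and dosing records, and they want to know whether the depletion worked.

My first thought is to check what this cholesterol reading has to stand for. It would mislead me if someone wanted plasma depleted of oxidized LDL. A mouse on 4APP keeps oxidizing its remaining LDL, and half as much LDL at nearly twice the oxidation per unit leaves the total about where it began. For that job I would measure oxidized LDL per mL of plasma, and I might have to reduce oxidation itself.

These pools, though, are going to be controls for cholesterol profiles. The quantity the facility needs lowered is the very one that was measured. Nobody is inferring anything about exposure to oxidized lipids, so an oxidation assay would not change my decision.

The ordinary check will do. I will confirm that both pools were handled alike, that the readings lie within the assay's working range, and that the difference clearly exceeds the scatter between replicates. Then I will label the aliquots with their measured cholesterol concentrations and release the batch.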